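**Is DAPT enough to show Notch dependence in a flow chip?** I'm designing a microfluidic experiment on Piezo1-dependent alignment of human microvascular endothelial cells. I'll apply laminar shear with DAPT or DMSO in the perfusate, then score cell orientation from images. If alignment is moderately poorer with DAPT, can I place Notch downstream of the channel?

The standard reading assigns everything DAPT removes to Notch, but it overlooks the drug's effect on the initiating signal. In static cardiac microvascular cultures, DAPT given with 0.5 µM of the Piezo1 agonist Yoda1 shrinks the calcium response. Limited evidence puts the loss near a third. Whether this happens under shear is not established.

Image calcium in your chips with each inhibitor and its vehicle, keeping your planned shear and dosing schedule and including unstimulated channels. With fura-2, compare areas under the baseline-subtracted 340/380 trace. If DAPT lowers the signal, repeat the alignment assay with 5 µM GI254023X, which inhibits ADAM10.

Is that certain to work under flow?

No. It suppresses Notch1 cleavage without detectably affecting calcium in the static cultures, but you must confirm both in your device. ADAM10 also has other substrates, so NOTCH1 knockdown, again with calcium checked, is worth trying for a receptor-specific claim.

If calcium falls with DAPT, claim pathway involvement only when a calcium-sparing blocker impairs alignment too. If only DAPT impairs it, report the question as unresolved.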